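An insect physiologist would naturally assume that the gut segment with the most cellulase has the greatest capacity to digest wood. But a homogenized segment includes its wall, whose enzymes probably never meet the food, and counting them can reverse the ranking. Any compartment extracted with its neighbour inherits the neighbour's signal.

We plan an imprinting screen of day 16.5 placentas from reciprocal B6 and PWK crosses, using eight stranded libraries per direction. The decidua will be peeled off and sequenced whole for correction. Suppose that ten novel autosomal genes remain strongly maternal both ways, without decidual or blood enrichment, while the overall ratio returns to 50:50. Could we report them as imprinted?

Our homogenate also spans a border. Trophoblast is the compartment we want, like the gut contents, and maternal cells left on it are the wall. Their RNA can make a biallelic gene look imprinted in both crosses.

Such genes can survive correction, probably because cells at the invasion front are carried into the placental sample but swamped in whole decidua. The ten would therefore be unresolved, and should be handled as follows.

1. Retest with the highest contamination estimate, requiring a bias of 0.7 (an allele's share when maternally inherited minus its share when paternally inherited).
2. Locate the transcripts in situ. Signal in bordering maternal cells makes the bulk ratio uninterpretable, even if trophoblast also stains.
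3. Measure allelic usage in cultured trophoblast or genotyped fetal cells, and keep each gene off the imprinted list until it shows bias there.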